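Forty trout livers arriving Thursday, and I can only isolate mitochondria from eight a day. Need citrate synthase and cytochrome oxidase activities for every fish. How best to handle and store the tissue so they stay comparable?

Freeze all forty on Thursday and assay homogenates, since neither enzyme requires isolated mitochondria.

- Keep livers on ice, remove gallbladders intact, and standardise time to freezing. Snap-freeze three 50 to 100 mg pieces from the same region in liquid nitrogen, then store at -80 °C.
- On each assay day, homogenise in nine volumes of cold 50 mM potassium phosphate, 1 mM EDTA, pH 7.4.
- Measure cytochrome oxidase first, as it is more fragile, using dodecyl maltoside. Use 0.1% Triton X-100 for citrate synthase.
- Balance groups across days, fix the assay temperature, and include a frozen pooled reference each time.

Report activities per gram of liver and per milligram of protein. If you also need coupled respiration, isolate from eight fresh livers after taking their frozen samples.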